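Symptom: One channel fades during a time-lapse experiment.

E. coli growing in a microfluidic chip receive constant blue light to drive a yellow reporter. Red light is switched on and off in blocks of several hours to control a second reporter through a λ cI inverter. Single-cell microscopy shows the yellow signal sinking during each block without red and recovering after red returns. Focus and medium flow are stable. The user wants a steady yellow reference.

Traces like these can arise because withdrawing red starts cI production. As the repressor accumulates, it shuts off its intended reporter and may also suppress the yellow circuit, even without a designed binding site. Reporter burden would make yellow rise during those blocks, and simple bleaching would not explain the repeated recovery.

Draw the expected cI level beneath the time course, allowing for delays from accumulation and dilution. Once each block has settled, measure background-subtracted mean yellow intensity per cell. Divide the red-on value by the red-off value. A ratio above one fits repressor-associated suppression, while one below fits burden.

Next, run the identical light program on cells whose red sensor has no inverter. A flat yellow trace implicates the inverter, though it cannot separate stray DNA binding from physiological effects. These cells respond to red in the opposite direction and may make far less reporter, so their load differs.

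Support for this explanation is limited, and not every pairing is affected. Avoid normalizing to yellow until you have confirmed that it stays steady, using an inverter-free circuit if necessary.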